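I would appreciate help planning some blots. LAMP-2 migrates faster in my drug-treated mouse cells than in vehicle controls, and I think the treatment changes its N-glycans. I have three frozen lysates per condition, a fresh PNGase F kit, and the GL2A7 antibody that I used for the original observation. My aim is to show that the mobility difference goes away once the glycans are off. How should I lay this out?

Switch to an antibody validated on deglycosylated mouse LAMP-2 for this comparison. GL2A7 is expected to give no signal after PNGase F, which would leave you with no mobilities to compare. An antibody to the cytoplasmic tail is worth trying, provided it covers your isoform.

1. Pilot both antibodies on one digested lysate and its mock. Support for the GL2A7 problem is modest and inconsistent across laboratories, so establish what happens in yours.
2. Prepare a digest and a mock from all six lysates, keeping denaturation and incubation the same.
3. Load drug and vehicle samples in neighbouring lanes. Look for products at 0.11 kDa per mature residue plus any O-glycans, or about 40-50 kDa.
4. Verify enzyme activity by probing the same reactions for LAMP-1 with C54H11.

If GL2A7 goes blank despite an intact mock and shifted LAMP-1, a band with the second antibody confirms failed recognition. A missing mock signal suggests sample damage instead. Your hypothesis is supported when visible bands differ in the mocks and coincide in the digests.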